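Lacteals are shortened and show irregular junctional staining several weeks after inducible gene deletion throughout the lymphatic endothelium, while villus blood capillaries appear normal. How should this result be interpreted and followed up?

The gene may be needed in the lacteals themselves, but because deletion covers all lymphatics, the damage could also be secondary to failing mesenteric collectors or valves. Lymphatic capillaries depend on the collectors they drain into and can develop disorganized junctions even with the gene intact. Normal blood capillaries don't distinguish these possibilities.

Examine lacteals and mesentery together at one, two and four weeks after tamoxifen, staining for VE-cadherin, LYVE1 and PROX1 and following drainage after oral BODIPY C16. Lacteal changes that precede drainage failure favour a local requirement, making VEGFR3 and DLL4 worth checking. Earlier reflux or chyle leakage implicates the collectors. If both coincide, use low-dose tamoxifen to test whether isolated mutant cells are abnormal in a normally draining network.

Score button coverage and lacteal length relative to villus length blind, in matched segments from about six mice per group, including tamoxifen-treated Cre-only controls. Some zippers are normal in lacteals.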